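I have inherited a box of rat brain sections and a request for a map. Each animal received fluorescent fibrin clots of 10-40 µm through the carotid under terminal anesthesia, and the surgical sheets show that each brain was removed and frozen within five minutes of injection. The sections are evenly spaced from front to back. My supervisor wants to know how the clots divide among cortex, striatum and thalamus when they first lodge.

My first thought is whether the clots I can see represent the clots that arrived. Rats can clear fibrin particles this small so quickly that none are detectable a day later. If these brains had been collected the next morning, a blank region would tell me very little, and I would ask for new animals sampled in the first hours.

These brains were frozen within five minutes, though. That leaves no meaningful time for clearance, and initial lodging is exactly what I have been asked about. An ordinary count will do.

I will outline the three regions against the atlas, apply one detection threshold throughout, and count the clots in every section of the series. For each rat, a region's share is its count divided by the total across all three regions. I will also divide each count by the volume examined, since a large region can collect more clots through size alone. Then I will summarize across rats and draw the map from the slides already in the box.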